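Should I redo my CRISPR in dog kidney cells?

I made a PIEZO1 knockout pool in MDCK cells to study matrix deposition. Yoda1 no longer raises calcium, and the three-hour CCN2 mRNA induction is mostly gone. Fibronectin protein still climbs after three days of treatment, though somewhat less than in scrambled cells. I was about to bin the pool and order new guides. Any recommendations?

Your readouts span minutes, hours and days, and only the longest exposure leaves a large response. That does not by itself indicate failed editing. Yoda1 might act through another route over days, or your pool might retain functional cells. Another pool would leave the same ambiguity.

Slow Yoda1 effects often do disappear in knockouts, even after four days. Findings are mixed, though, so quantify yours. Run both lines with time-matched vehicle at several doses, at least three independent times. Genotype the pool and retest calcium at your top dose each passage, with ATP as a positive control.

For CCN2 and fibronectin separately, work out R = log(Yoda1/vehicle in knockout) / log(Yoda1/vehicle in scrambled). Near zero means dependent, and near one means independent. Include intervals and an experiment-matched test of the genotype-by-treatment interaction. Claim only the lost portion for PIEZO1, and cross-check with siRNA.

Above all, derive validated null clones. If fibronectin still rises there, off-target activity is supported. You are also comparing early RNA with late protein, so you cannot yet blame duration alone.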